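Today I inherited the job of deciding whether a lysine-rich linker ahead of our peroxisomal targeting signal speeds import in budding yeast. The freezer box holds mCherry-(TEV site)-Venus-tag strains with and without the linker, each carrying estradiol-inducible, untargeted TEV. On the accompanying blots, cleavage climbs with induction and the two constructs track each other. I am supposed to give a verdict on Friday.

I need to know whether cutting preceded import, and band size cannot tell me. Peroxisomes accept folded complexes, so TEV probably comes along and cuts inside, though that remains unproven. Even a tenfold advantage could vanish on these blots.

The position of mCherry preserves the order, because it stays cytosolic only if severed first. I will image both strains at one dose giving measurable diffuse and punctate red, outline peroxisomes using Venus, and divide their background-subtracted mean red brightness by the cytosol's. Given similar peroxisomal volumes, the higher ratio wins.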